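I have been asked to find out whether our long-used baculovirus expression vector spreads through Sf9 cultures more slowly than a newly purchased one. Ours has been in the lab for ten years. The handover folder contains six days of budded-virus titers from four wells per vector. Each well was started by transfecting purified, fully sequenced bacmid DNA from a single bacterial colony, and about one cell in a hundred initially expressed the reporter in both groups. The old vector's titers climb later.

One cell in a hundred resembles an MOI of 0.01, and an old virus losing to a new one at that dose makes me pause. A passaged liquid stock can bring along defective particles that a titer does not count. They compete with complete genomes and make a sound virus look feeble. With two such inocula I would want 0.001, 0.01 and 0.1, and I would distrust a lag that disappeared at the bottom dose.

But what actually went into these wells? It was clonal, verified DNA. No virus stock was added, so ten years of use cannot have supplied any accumulated particles. Any defective genomes arising during the run are part of how that vector behaves. The matching reporter counts also tell me that the cultures started level.

I will therefore use the data I have. I will fit log titer against vector, day and their interaction, allowing for repeated samples from each well and concentrating on the rise. If the delay is clear against well-to-well variation, I will report that our vector spreads more slowly under these conditions.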